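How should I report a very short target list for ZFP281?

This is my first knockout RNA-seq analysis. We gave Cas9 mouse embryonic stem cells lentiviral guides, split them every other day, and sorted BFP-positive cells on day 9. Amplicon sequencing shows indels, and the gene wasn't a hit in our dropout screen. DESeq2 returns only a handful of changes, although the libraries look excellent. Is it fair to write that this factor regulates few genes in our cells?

I would write: "Few changes were detected at day 9; an earlier response may have been missed." To claim more, you need samples from days 3–5.

With cells this fast, a big signature can come and go within roughly a week of transduction. BFP marks guide delivery, so your sorted population probably includes cells with functional protein, and these may have gained ground. Alternatively, the mutants may have compensated. Indels and a negative dropout screen are compatible with both.

For a single repeat, choose day 4. Day 2 is the starting point for essential genes. Better still, cover days 2, 3, 4, 5 and 7, because other groups' experience is mixed and your line may behave differently. Quantify frameshifts or protein throughout, and compare BFP retention with a no-Cas9 culture.

Set up three distinct guides, eight replicates of a few hundred sorted cells, and time-matched non-targeting and safe-locus cutting controls. Mixed populations give modest fold changes, so filter at FDR below 0.1 and absolute log2 fold change above 0.2. Report the earliest signature that holds across guides, adjacent days and a second experiment.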